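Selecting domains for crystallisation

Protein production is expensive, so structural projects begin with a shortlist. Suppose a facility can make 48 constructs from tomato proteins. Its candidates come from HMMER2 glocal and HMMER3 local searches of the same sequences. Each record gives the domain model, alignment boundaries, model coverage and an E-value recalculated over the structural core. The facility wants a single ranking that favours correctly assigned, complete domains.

A sound ranking first requires putting the two searches on a common footing. Taking the smallest core E-value would favour spurious HMMER3 fragments, because that program typically needs a threshold some 100 to 1,000 times tighter to reject the same proportion of reported false matches. The factor is not well established across libraries and must be measured locally.

Search structurally classified sequences against the full library with each program. Label a hit negative when its model lies outside the complete set for that sequence's superfamily. A candidate's FPR is then the fraction of its own program's reported negatives with a core E-value at least as small. Confirm these rates on superfamilies reserved for testing.

Before discarding any candidates, pair hits to the same model that overlap by at least 90%. Calculate

S = [(1 − FPR₂) × C₂ + (1 − FPR₃) × C₃] / 2,

where C is the fraction of the model covered and the subscripts identify the HMMER version. An absent hit contributes zero. Shortlist by descending S, which discounts fragments but is not a probability of correctness.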